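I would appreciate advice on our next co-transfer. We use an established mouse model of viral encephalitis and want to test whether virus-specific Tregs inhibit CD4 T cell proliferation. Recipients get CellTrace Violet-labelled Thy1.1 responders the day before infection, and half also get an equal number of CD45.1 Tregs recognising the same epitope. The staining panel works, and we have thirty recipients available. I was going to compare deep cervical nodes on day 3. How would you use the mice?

Spread the harvest over days 3, 4 and 5, and take spleen and brain with the cervical nodes every time. That gives you five mice per condition daily. Add a non-draining node, and confirm the window beforehand in a small responder-only pilot.

The reason is that these Tregs appear to hold divided responders in the node while also inhibiting their division. Control cells leave sooner, so day 3 alone could show more numerous, more diluted responders in suppressed mice.

At every site, count Thy1.1 responders absolutely, excluding CD45.1 cells, and overlay their violet profiles. Accumulation in the node with a shortfall in spleen and brain suggests retention. Less dilution and lower numbers across organs support inhibition, provided Annexin V and viability are unchanged. Stain for CXCR3 too, because poor homing can lower brain counts.

Retention is inferred from where cells are found. To probe it, repeat both conditions with daily FTY720 from just before challenge, verifying that divided responders barely reach the spleen. This comparison is not yet validated, but a persisting division deficit would be hard to blame on egress.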